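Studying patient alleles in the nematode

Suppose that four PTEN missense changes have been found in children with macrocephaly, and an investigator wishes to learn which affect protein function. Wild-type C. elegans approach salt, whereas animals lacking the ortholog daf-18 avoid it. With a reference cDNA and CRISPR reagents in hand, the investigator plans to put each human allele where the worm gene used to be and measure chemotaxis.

The decisive choice is what surrounds the coding sequence. Preserving both the worm promoter and its 3′ UTR seems most faithful, but reference PTEN in that position can yield full-length mRNA and still behave as a null.

Instead, follow the native promoter with GFP::T2A, in-frame PTEN ending in a stop codon, the unc-54 3′ UTR, and a loxP-flanked cassette carrying neomycin resistance and pharyngeal GFP. Cut just after the start codon, using homology arms of roughly 500 bp flanking the worm reading frame. Retain the cassette. This arrangement may supply more protein, but the mechanism and the responsible feature are unknown, so reproduce it whole.

Before making variants, test reference PTEN beside wild type and a null built without the human gene. Form gradients overnight from 50 mM NaCl plugs, and allow 100–200 adults per plate 40 minutes. Each plate gives one index, (A−B)/(A+B), where A and B are the salt and control zone counts. Rescue may be partial but must comfortably exceed plate variation. Then compare the four alleles with reference in the identical layout, including inactive G129E, which should resemble the null.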